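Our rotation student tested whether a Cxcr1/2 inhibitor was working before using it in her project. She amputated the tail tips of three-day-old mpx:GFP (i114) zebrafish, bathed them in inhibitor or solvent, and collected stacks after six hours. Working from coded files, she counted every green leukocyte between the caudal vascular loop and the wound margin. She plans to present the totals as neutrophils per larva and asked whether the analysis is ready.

The analysis is ready. Single-color counting misleads at these wounds when mpeg1:mCherry (gl23) is used to count macrophages, because that transgene also lights up some neutrophils, which must be identified with a second reporter. She, however, is counting neutrophils with mpx:GFP. Cells that would have shown both colors are neutrophils anyway and are already in her green totals, so adding the red reporter would change nothing. Her region is consistent and her scoring was blind. She should compare inhibitor with solvent as planned, treating each larva as one observation.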